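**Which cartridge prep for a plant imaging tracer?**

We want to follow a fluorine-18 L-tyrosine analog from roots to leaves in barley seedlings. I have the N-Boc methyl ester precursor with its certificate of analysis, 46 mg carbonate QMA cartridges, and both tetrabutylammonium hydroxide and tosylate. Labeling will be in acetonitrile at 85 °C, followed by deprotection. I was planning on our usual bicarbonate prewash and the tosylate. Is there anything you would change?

**Best answer:** Get the N-trityl tert-butyl ester instead. It can keep its configuration almost completely, even with hydroxide, whereas yours will probably feed the seedlings close to half D isomer with either salt. Boc with tert-butyl falls in between. Those expectations come from imperfectly matched compounds, so test yours.

Tosylate sounds safe, but it flushes base off the resin, and hot base removes the alpha proton. Your prewash actually gives a higher aqueous eluate pH than water does, though its direct effect on racemization is unknown.

Rinse with 2 mL of water, trap the fluoride, and wash with 0.5 mL of anhydrous methanol. Elute with 4 mg of tosylate salt in 0.5 mL of methanol, then evaporate under vacuum and argon for 5 minutes at 60 °C. Start with 5 minutes of labeling at 85 °C in 0.5 mL of dry acetonitrile.

Before dosing plants, make sure your chiral column splits a racemate. Then compare precursor and product enantiomeric excess, calculated from peak areas as 100 × (S − R)/(S + R).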